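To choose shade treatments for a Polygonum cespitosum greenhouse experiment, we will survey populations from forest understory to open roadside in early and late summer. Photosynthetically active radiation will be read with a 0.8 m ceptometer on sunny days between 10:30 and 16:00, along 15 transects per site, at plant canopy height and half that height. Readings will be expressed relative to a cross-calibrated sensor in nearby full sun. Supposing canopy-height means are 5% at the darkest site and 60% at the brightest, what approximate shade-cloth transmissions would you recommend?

A ceptometer responds to photons between 400 and 700 nm, averaged along its length. At plant canopy height, its ratio to the open sensor measures the light that surrounding vegetation lets through. Without overhead shade it would read near 100%, and cross-calibration leaves little room for an instrumental twelvefold difference. Readings at half height also include shading by the stand itself, which greenhouse plants will partly recreate, so canopy-height values are the appropriate targets.

Shifting sun angle and sunflecks could make spot readings unrepresentative of daily light. However, the long probe, 15 transects, broad time window and two seasons average over much of that variation, and the sampled hours carry a large share of the day's photons. A true daily value of roughly 3 to 8% at the dark site, or 50 to 70% at the bright one, would still call for deep shade versus light shade. An error large enough to change that choice is unlikely.

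Leaves also lower the ratio of red to far-red light, which the ceptometer does not report and neutral cloth does not reproduce. This matters if the aim includes mimicking shade-induced elongation, in which case a suitable filter film can supply part of the shading. It does not alter the targets for light quantity.

The treatments should therefore transmit about 5% and 60% of full sun, corresponding to nominal 95% and 40% shade cloth, with an optional intermediate near 20% transmission. Since those targets refer to outdoor light, the greenhouse roof counts towards the shading: under glazing that passes 80%, for example, cloths transmitting about 6% and 75% would match them. The final levels can be set at plant height with the same ceptometer and outdoor reference.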